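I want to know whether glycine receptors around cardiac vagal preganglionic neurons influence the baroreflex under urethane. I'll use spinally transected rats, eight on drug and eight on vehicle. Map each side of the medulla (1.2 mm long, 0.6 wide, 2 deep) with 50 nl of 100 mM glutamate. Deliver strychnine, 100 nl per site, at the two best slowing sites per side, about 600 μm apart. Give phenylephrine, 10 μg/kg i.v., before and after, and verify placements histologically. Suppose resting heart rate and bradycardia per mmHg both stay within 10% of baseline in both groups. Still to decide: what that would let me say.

I could say that, under urethane in spinal rats, glycine receptors in this region contribute little to resting heart rate or reflex bradycardia, given a standard blocking concentration of strychnine.

Could untreated cells along the column be hiding an effect? That would require missing most of the relevant neurons. Each 100 nl fills a sphere roughly 600 μm across, and spreads further through the extracellular space, so two sites 600 μm apart should cover most of the mapped 1.2 mm. They are also bilateral and centred on the strongest responses. Blocking an important input to that many cells should shift the reflex even if outlying ones escaped. I'll report the drug–vehicle difference with its confidence interval.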